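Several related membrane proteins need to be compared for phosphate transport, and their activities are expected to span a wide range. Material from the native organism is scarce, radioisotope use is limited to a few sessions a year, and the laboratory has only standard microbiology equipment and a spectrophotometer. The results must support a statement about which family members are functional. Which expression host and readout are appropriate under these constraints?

Use a conditional yeast phosphate transporter null, such as EY917, with growth as the main readout. Synthetic coding sequences remove the need for native material.

Express every gene from the same constitutive vector, alongside empty vector and PHO84. Maintain cells on galactose, then wash, starve and test three transformants each on glucose at about 0, 0.02, 0.1, 0.5, 2 and 10 mM phosphate. Measure growth rates by OD600. Low concentrations separate strong transporters, while high ones can reveal weak ones. Run the series with and without 1 mM glycerol-3-phosphate, which supports basal growth and may expose members too weak to sustain cells alone. It also feeds empty vector, so look for a phosphate-dependent advantage over that control.

Save the isotope sessions for confirming positives and borderline cases by direct uptake. Malachite green assays of phosphate depletion can support the stronger ones meanwhile.

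Report reproducible rescue plus uptake as functional in yeast, and negatives in both series as "not detected in yeast". Tagged versions can check expression and targeting, which also affect any ranking.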